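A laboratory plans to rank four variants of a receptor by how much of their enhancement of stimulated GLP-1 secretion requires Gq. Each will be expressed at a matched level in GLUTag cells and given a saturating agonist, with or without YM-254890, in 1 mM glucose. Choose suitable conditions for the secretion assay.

The ranking depends on differences produced by a single inhibitor. Such a difference includes every process through which the compound influences the readout. Thus a chloride channel blocker can unexpectedly increase chloride in neurons, probably because it also changes the voltage that drives chloride movement.

In this problem, secretion reflects both the variant and the stimulus on which it builds. If YM weakens the latter, even a variant that makes no use of Gq will seem partly dependent on it.

Which stimuli are vulnerable is an empirical matter. In GLUTag cells, YM diminishes forskolin/IBMX-evoked release at doses as low as 100 nM, by an undetermined mechanism, but leaves release evoked by 300 nM PMA intact. Choose PMA for two hours, after 15–30 minutes with YM or vehicle. Include basal wells, PMA-only wells and cells without the receptor. Establish that PMA is spared and that enhancement remains measurable. Then calculate 100 × (secretion with PMA and agonist / secretion with PMA alone − 1) within each treatment, and rank the variants by how far YM reduces it.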